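Dear student,

A neuron bathed in the chloride channel blocker NPPB can end up with more chloride inside. The drug also shifts the membrane voltage, which probably drives the ion in by other routes. The signal thus combines two actions, as it can whenever a blocker disturbs something coupled to its target. This brings me to your project.

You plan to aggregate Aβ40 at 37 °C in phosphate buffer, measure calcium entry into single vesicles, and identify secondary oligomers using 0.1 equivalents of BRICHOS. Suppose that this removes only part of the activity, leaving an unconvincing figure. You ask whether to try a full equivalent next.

Fibril surfaces are your channel, and the potency of existing oligomers may be your unwatched voltage. The neuron at least surprises its observer, whereas your second effect would push in the expected direction. More chaperone could give you a cleaner figure and the wrong pathway.

In Aβ42, a full equivalent neutralises the strong, mainly primary population and leaves some of the weak, secondary one. Aβ40 may differ, but total loss should make you suspicious, since covering fibrils ought to spare primary production. So next add BRICHOS to preformed aggregates, scoring large and small events separately. Then assign each population by whether it precedes fibril growth, whether 2% seeds favour it, and whether an unrelated inhibitor reduces it.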